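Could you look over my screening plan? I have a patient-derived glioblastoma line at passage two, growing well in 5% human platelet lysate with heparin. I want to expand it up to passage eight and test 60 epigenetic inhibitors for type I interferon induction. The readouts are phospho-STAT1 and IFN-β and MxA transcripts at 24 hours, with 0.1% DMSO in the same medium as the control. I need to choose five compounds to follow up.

The platelet lysate stands out, because it can itself activate IRF3, IFN-β and MxA in glioblastoma cells. Your DMSO wells may already be stimulated, masking hits, and signalling persists at 2.5%. Move cells now into 10% fetal bovine serum (FBS) without heparin for two or three passages, keeping a lysate flask. Evidence is limited, so compare unstimulated cells in lysate, FBS and FBS plus heparin on your readouts, normalising everything to FBS. Screen in FBS once its baseline is low and stable and added interferon clearly raises phospho-STAT1 and MxA.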